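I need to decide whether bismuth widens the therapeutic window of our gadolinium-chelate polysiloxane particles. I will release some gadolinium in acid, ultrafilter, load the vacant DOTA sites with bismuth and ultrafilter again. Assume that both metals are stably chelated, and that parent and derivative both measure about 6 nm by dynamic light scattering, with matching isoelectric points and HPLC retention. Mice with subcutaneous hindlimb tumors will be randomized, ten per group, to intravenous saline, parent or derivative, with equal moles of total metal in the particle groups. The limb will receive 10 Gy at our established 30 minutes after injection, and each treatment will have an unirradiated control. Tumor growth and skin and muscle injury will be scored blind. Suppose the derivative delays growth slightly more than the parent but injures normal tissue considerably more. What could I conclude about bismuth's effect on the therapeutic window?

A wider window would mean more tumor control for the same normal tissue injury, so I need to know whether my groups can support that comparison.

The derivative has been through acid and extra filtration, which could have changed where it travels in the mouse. Particles this small leave mainly through the kidney, whose filtration falls steeply at around 6 to 8 nm. Would I have noticed a shift of a nanometer or so? Probably not, because light scattering is dominated by the largest particles, while ultrafiltration preferentially loses the smallest. Matching charge and retention do not exclude it either.

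The derivative might therefore circulate longer, leaving more metal in the vessels of skin and muscle when the beam comes on. The extra injury would then reflect irradiating too early. Randomization, blinding and unirradiated controls cannot separate that from an effect of bismuth, and nothing I have measured tells me whether such a delay exists or how long it is.

So I could say only that the derivative offers a worse trade on the parent's schedule. I would compare sizes by Taylor dispersion, then follow each particle's metals in blood, tumor, skin and muscle at 30 minutes, 1, 4 and 24 hours and seven days, using three mice per point. Each would get an interval at which tumor levels remain high and the others have fallen. Only after comparing tumor control at equal injury, with both particles tested at both intervals, would I judge bismuth.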